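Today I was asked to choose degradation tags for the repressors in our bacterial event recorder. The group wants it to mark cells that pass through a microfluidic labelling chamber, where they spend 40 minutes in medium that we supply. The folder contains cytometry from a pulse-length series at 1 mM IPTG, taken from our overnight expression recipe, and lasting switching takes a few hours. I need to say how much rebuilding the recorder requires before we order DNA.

Every pulse used the overnight dose, which may be much too low for quick switching. We control the chamber medium, so we may need no rebuilding at all. Severalfold more inducer can bring hours down to tens of minutes, though I must test that in this circuit. I'll cross 1, 2.5, 5 and 10 mM with 15, 30, 40 and 60 minutes, plus a long positive control. After checking growth, washing twice and allowing several doublings, I'll count the cells still on. If a tolerated dose marks enough within 40 minutes, we can skip the tags.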